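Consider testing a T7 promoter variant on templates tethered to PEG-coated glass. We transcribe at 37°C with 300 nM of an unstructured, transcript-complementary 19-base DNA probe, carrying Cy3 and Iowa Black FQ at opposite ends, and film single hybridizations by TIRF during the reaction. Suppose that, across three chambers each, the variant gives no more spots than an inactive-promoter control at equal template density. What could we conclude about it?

I first want to know whether a transcript would be visible, since 300 nM is a lot of probe for single-molecule imaging and there is no hairpin holding dye against quencher. That concentration is about 180 molecules per cubic micrometre. With an evanescent depth of roughly 0.1 micrometre and a spot area of roughly 0.1 square micrometre, about two free probes contribute to each spot's background. A flexible 19-base strand keeps its ends fairly close and lets dye and quencher touch, whereas the duplex holds them over 6 nm apart. Even at a rough 80% quenching, the background amounts to less than half an unquenched dye, and diffusion smooths it out. It would take several dyes' worth to obscure a stationary spot, so I don't expect background to explain the result.

Next I wonder whether the RNA leaves before the probe finds it. An unstructured probe binds an accessible target at roughly one to ten million per molar per second, giving a wait of about 0.3 to 3 seconds here. T7 polymerase moves at roughly 200 nucleotides per second, so a few hundred bases downstream of the target provide a comparable window. Some transcripts will escape, but repeated rounds should still give plenty of spots. A target right at the template's end would be a problem, though nothing here suggests that arrangement. A consensus promoter driving the same transcript would confirm detection and enzyme activity together, and set the scale.

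With that routine reference giving spots, I would conclude that the variant supports little or no productive transcription under these conditions, with an upper limit set by the uncertainty in the control-subtracted event rate. I couldn't say whether binding, melting or promoter escape fails, because short abortive RNAs would not be detected, nor could I exclude weak activity below that limit.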